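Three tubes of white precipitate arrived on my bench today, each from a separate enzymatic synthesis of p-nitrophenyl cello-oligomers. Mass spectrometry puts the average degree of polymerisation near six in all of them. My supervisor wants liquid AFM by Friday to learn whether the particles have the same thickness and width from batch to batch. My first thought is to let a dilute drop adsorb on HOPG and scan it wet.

The support matters most here, and HOPG is the wrong choice. It tends to show this material as soft circles with scan artefacts, at nearly the same height as the rigid sheets seen on mica. I could get three sensible thicknesses and still have useless widths.

All three batches will therefore go on freshly cleaved, untreated mica. My dilute, wet adsorption idea is untested, so I will follow the preparation known to work. Each 1 cm² piece gets 60 µL at about 4 mg/mL in water and dries for 16 hours at room temperature. Tomorrow I will rinse with deionised water, blow off droplets gently with carbon dioxide, paint a nail polish border and let it set. Then I will add 220 µL of 50 mM sodium acetate, pH 5.0, and tap lightly with a probe of about 0.25 N/m.

I will take several profiles per isolated sheet, expecting about 4 nm, and skip overlapping piles. Because the surface and drying might alter the particles, my report will state both conditions.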